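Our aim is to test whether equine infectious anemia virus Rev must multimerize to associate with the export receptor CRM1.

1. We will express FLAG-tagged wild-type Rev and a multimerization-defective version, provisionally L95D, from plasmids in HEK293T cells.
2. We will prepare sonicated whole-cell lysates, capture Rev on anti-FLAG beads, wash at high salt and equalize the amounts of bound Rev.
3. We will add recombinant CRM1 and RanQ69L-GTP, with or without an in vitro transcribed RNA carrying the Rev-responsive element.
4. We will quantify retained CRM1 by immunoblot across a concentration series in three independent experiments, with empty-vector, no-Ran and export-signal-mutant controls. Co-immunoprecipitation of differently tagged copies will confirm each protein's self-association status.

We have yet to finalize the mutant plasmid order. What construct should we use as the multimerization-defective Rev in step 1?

L95D puts a charge in place of a hydrophobic side chain, which is a sensible way to break a helical contact. It also lies well away from the export signal, at roughly residues 31 to 55, so I don't expect it to remove the main CRM1 contact. A deletion would risk more damage to the fold. Lower expression or altered localization matters little here, since whole cells are lysed and bound Rev is equalized.

What bothers me is the state of the mutant in step 3. Each anti-FLAG antibody has two binding sites, and a bead packs many antibodies together. If multimerization helps by placing export signals side by side, the beads could do that job for L95D. It would then retain CRM1 like wild type, and I would wrongly conclude that multimerization is dispensable. Equal loading doesn't prevent this, and the no-Ran and export-signal controls would look perfect, because the binding would be authentic. Co-immunoprecipitation could still report a defect, since the differently tagged partner isn't held by the antibody. No other substitution would escape this problem.

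I can also see a misleading loss of binding. Residue 95 sits in the central region that contributes to RNA recognition, so a defect seen only with the response element could reflect poor RNA binding. The arm without RNA helps separate those readings. Conversely, one RNA could gather several mutant molecules and conceal the defect. Host RNA fragments released by sonication could do the same, even in the nominally RNA-free arm or the self-association test. High salt should reduce that carryover, but may not eliminate it from such a basic protein.

I would order full-length L95D, with the same strain background, vector and FLAG position as wild type, numbered against the untagged sequence. I would make two changes to its use. First, treat the lysates with nuclease before the high-salt wash, including those for co-immunoprecipitation, and wash it out before adding the transcript. Second, elute Rev with FLAG peptide, bind in dilute solution and capture through CRM1, blotting for Rev and allowing for wild type bringing several copies per complex. I am moderately confident that L95D will impair self-association, which step 4 will test, and much surer that equal binding on crowded FLAG beads would not settle the question.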